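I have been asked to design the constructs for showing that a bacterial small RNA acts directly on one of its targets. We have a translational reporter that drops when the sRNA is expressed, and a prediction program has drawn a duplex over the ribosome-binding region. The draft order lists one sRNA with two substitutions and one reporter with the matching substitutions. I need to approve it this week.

Would I be able to interpret a failure with this order? I would not. The program shows its best duplex, but those same sRNA bases might also pair elsewhere on the message. If repression needs both contacts, my mutation breaks two and my reporter mends one, so a real site looks false.

The search therefore comes before the order. I'll compare the 10–15 sRNA nucleotides around the mutation with the entire leader and early coding region, allowing wobble pairs. I'll mask the best hit, predict again and look by eye, keeping weak matches too.

If another site appears, I'll draw both duplexes and order reporters compensated at each site and at both, preserving the Shine-Dalgarno core, start codon and folding. These and the original each get empty vector, wild-type sRNA and mutant sRNA. Fold repression is each reporter's own empty-vector activity divided by its activity with sRNA.

If only the combined reporter switches to the mutant sRNA, both sites contribute. I don't know how often that happens, but looking costs me an afternoon.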